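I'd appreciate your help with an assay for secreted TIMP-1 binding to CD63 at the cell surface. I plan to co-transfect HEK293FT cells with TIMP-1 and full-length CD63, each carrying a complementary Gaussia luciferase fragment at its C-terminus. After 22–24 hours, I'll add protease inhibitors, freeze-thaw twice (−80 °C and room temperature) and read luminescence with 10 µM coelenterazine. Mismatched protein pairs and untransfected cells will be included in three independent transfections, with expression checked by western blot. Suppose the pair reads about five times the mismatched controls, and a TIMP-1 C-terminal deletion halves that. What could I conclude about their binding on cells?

The first thing to establish is where each luciferase fragment ends up. TIMP-1 enters the secretory pathway, so its tag lies in the lumen and then outside the cell. CD63 crosses the membrane four times and has both termini in the cytosol. If TIMP-1 binds the extracellular loop of CD63, the two fragments are therefore separated by the bilayer and cannot complement. The C-terminal tag also adjoins the lysosomal sorting motif of CD63 and may alter its distribution.

Freeze-thawing does more than release enzyme for measurement. It ruptures membranes and mixes medium, organelle contents and cytosol, giving TIMP-1 access to CD63 tails that it would not normally meet. Such artefacts might be minor beside a strong surface signal, but here correctly oriented surface complexes should give essentially none. The light would have to come from encounters after lysis, or from mislocalized or aggregated protein. Fivefold over mismatched pairs is well within reach of these routes, since the controls may differ in abundance, location and stickiness. Coelenterazine oxidation in serum adds background, but it affects all wells similarly and would not explain the difference.

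The deletion does not resolve this. Removing the TIMP-1 C-terminus can change its disulfide-dependent folding, its secretion and the presentation of the attached fragment. Any of these could halve the signal despite similar western bands.

The result would show preferential complementation in a disrupted preparation, but would neither establish binding on cells nor identify a binding region. To test surface binding, move the CD63 fragment into an extracellular loop, verify folding and surface delivery, and read washed, intact cells given tagged TIMP-1 conditioned medium, with untagged TIMP-1 as a competitor. Alternatively, measure binding of labelled TIMP-1 to chilled CD63-positive and knockout cells by flow cytometry, comparing full-length and deleted protein at equal concentrations.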